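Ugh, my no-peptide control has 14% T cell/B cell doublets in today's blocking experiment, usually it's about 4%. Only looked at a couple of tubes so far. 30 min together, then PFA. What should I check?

Check the remaining tubes first, especially another no-peptide replicate and peptide without blocker. My first bet is acquisition or handling. Dilute the odd tube fivefold, vortex and rerun it slowly after a wash. If it falls towards 4%, you had coincident events, carryover or loose clumps, so run everything that way. Check the gate against today's single stains too.

If it stays high, the cells may have been fixed while still pelleted, which locks in casual contacts. You can't undo that, but next time vortex briefly and identically just before adding PFA. Lots of debris or low-scatter cells would point instead to a dying, sticky culture, so use healthier cells. If no-peptide matches the peptide control, suspect a mix-up or peptide contamination and use fresh reagents.

If peptide still gives a clear increase over 14%, today's blocking comparison is probably usable after subtracting today's background. Otherwise repeat it, adding a tube of T and B cells fixed separately and then mixed to show your technical floor.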